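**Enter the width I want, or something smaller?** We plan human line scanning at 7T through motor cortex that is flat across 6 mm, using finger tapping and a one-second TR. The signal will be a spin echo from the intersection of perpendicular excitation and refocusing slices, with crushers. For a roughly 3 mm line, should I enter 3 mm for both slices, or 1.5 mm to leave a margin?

**Best answer:** Taking a width from the console can mislead when it describes the space between two thick selections. Their edges spread in proportion to their thickness, which is why saturation slabs 4 mm apart can leave a gradient-echo line twice that wide or more, mixing cortical depths.

Your sequence has no thick selection defining the line. The echo comes from tissue that experiences both thin slices, so the transitions scale with 3 mm, and your flat patch has room for them. Halving both thicknesses would discard about three quarters of the signal. Enter 3 mm for each, and centre their intersection on the patch, perpendicular to its surface.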